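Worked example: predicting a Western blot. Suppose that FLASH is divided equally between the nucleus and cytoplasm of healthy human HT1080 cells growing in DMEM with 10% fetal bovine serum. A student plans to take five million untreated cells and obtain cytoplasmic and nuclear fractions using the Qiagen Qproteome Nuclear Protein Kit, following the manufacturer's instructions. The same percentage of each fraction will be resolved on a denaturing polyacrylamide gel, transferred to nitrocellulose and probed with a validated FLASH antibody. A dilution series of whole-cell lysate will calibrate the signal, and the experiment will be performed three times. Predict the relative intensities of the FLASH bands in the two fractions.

Each band reports the amount of FLASH that reaches the membrane. Because you load the same percentage of each fraction, the lanes represent equal numbers of cells, whatever their volumes or protein concentrations. The validated antibody and dilution series make a false or saturated signal unlikely to mislead you.

Leakage from nuclei or cytoplasmic carryover could shift the balance, but turning 1:1 into 2:1 would require a net transfer of a third of one pool. That is a lot for gentle fractionation of healthy cells, especially with a protein of about 220 kDa. If FLASH were really absent from one compartment, ordinary contamination would give only a faint band there, and tubulin and lamin blots would help you recognise it.

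Some FLASH associated with nuclear bodies could also resist salt extraction. The kit provides a further extraction for insoluble nuclear proteins, so count that material as nuclear and check that the fractions add up to the whole-cell signal.

You should expect bands of approximately equal intensity, about 1:1, with each containing roughly half the signal of whole-cell lysate from the same number of cells.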